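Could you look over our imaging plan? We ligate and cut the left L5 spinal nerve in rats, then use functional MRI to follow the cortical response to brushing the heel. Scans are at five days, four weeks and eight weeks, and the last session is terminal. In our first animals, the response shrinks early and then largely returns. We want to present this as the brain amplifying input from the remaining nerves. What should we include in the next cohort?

Above all, include a final scan after cutting L5 again. Its axons can emerge just proximal to the suture, grow around it and rejoin the sciatic nerve, conducting by two weeks and reaching the paw by three to four. A returning cortical signal could therefore reflect restored input as well as amplification.

1. Estimate the earliest arrival in days by dividing the injury-to-heel distance by 4 mm/day, an upper growth rate. For 88 mm, that is about 22 days. Your first scan should escape the problem, but the later two may not.

2. Brush the same spot each time. For any accompanying behavior, use a fixed site in L4 territory, remembering that dermatomes overlap and withdrawal thresholds cannot identify the route.

3. In a subset, inject DiI into the paw just after transection. Labeled L5 ganglion neurons at four or eight weeks indicate anatomical reconnection.

4. At the terminal session, inspect the ventral side of the ligature under a dissecting microscope. New nerve is translucent before it whitens, and an intact knot does not prove disconnection.

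5. Scan, then free the stump, cut it and all regrowth at the original injury site, and scan again under matched anesthesia. You need both scans because re-cutting also silences most spontaneous L5 firing, which could alter central excitability. Any drop may reflect both effects.

6. Confirm disconnection last, since this step is destructive. Record from centrally cut L5 dorsal root filaments, 30–50 µm thick, while stimulating the sciatic nerve and probing the skin. Sample most of the root, which should show no evoked activity. Make the same recording in separate rats without re-cutting to learn how much reconnection your surgery allows.

The response that survives a verified re-cut can be assigned to spared afferents. Describe the other late scans as potentially containing both spared and regenerated input.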